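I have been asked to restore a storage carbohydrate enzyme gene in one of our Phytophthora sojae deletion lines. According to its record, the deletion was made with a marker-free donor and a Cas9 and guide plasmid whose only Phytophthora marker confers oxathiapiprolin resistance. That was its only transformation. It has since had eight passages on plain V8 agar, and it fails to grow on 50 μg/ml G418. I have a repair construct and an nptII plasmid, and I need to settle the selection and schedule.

Does this line's history give me any reason to distrust G418? It would if the first round had introduced nptII. That gene often falls silent during drug-free passage, and a line that is only partly silent yields many colonies that never took up new plasmid. I would then need to show that transcript and resistance were both entirely gone before using the drug again.

But the record lists only oxathiapiprolin resistance. This line never received nptII, so its sensitivity is simply that of wild type. I have no need for further passages or an nptII RT-PCR, and I can follow the normal procedure.

1. I will confirm the deletion by PCR, so that I know I am starting from the right culture.
2. I will check that the repair construct has synonymous changes at the original guide sites. Cas9 and the guide may persist whichever drug selected them, and they could cut the restored gene.
3. I will make protoplasts and introduce the construct with the nptII plasmid, selecting on 50 μg/ml G418.
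4. As in any transformation, I will keep some protoplasts without plasmid and plate them with and without drug. They should regenerate well on plain medium and give nothing on G418.
5. If those controls behave, I will purify resistant colonies through single zoospores and genotype them, since resistance does not prove correct replacement.
6. I will compare the restored gene's transcript with wild type, at the stage when it is normally expressed, before measuring carbohydrate content. Even a correct insertion can be silent.

The first batch will tell me how far to scale up. The number of colonies to screen is the number of lines I want divided by (fraction correctly edited × fraction of those expressing). I can start the cultures for protoplasts today.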